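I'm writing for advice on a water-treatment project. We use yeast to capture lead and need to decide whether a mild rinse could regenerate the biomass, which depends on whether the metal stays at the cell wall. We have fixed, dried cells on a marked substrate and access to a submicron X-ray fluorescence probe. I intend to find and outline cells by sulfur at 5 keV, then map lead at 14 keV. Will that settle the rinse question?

It can inform the decision, but that sequence could make you reject a workable rinse. Dried, fixed cells sometimes shrink under 5 keV scanning. Wall-bound lead measured later would then seem buried within the original boundary, and your substrate marks would correct only drift.

Locate and photograph the yeast optically, and tune the beam on cells you can discard. **Acquire lead at 14 keV first**, keeping whole spectra. **Leave 5 keV until the end**, with just enough dwell to see the edge.

After fitting and registration, test that edge against a native element such as zinc in the 14 keV data. A gap beyond roughly one beam width means you should reduce the dose or use the earlier outline.

Lead Mα at 2.35 keV also contaminates sulfur Kα at 2.31 keV. Where the maps align, subtract the lead Lα map, scaled using a sulfur-free standard. Otherwise, outline with phosphorus.

Reports of shrinkage are inconsistent, so compare your yeast's diameters before and after scanning. If lead then proves concentrated at the rim, a rinse is worth testing.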